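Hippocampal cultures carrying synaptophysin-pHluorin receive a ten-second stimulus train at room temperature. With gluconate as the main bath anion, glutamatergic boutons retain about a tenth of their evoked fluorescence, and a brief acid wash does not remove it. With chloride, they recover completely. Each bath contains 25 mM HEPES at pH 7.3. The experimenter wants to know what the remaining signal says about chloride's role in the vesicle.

**1. Does the remaining signal prove that full acidification requires chloride?**

No. Acid resistance shows only that it is internal. Chloride replacement makes final pH sensitive to the buffer enclosed during endocytosis, so a HEPES concentration that is harmless in the control can leave gluconate-filled vesicles incompletely acidified.

**2. Which experiment would settle the matter?**

Test chloride, gluconate and non-buffering methanesulfonate at 5 and 25 mM HEPES each, switching just before acquisition. Normalise between baseline and the train's end, and fit an exponential plus a free constant. If that constant falls to zero with dilute HEPES or methanesulfonate, the plateau depends on buffering. This behaviour has little replication, so check it directly and do not extend it to GABAergic boutons.

**3. Which chloride effect should remain, and how is it measured?**

Acidification should stay slower with either substitute at either HEPES level. Quench surface fluorescence with pH 5.25 MES saline straight after stimulation, sample near 5 Hz, and fit the protected decay, using an unstimulated quench for background and exchange speed. Expect a control time constant of around five seconds.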